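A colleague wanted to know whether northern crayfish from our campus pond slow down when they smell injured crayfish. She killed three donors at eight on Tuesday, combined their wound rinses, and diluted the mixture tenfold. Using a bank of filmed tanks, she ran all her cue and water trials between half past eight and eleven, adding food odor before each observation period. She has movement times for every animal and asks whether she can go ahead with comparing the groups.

Faulting her for using fresh donors would be a mistake. That choice causes trouble when testing spans days: replacing the donor each morning wastes animals and entangles donor with date. A single pool, frozen in daily portions, then helps, although its mixed record across laboratories calls for checking it against water.

Her trials shared one mixture and ended within three hours, inside its working life of roughly 3.5 hours. Freezing would have saved nothing. She should proceed, calculating (after − before)/before for each animal and testing whether cue values are more negative than water values.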